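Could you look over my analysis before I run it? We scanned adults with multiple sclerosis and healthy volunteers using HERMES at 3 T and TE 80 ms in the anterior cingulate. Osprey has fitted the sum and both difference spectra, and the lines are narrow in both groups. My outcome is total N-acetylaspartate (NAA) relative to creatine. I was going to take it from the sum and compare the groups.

Go ahead with the sum. The concern with that spectrum arises for glutamate plus glutamine, whose adult estimates tend to be more variable than those from the GABA difference spectrum and can shift with linewidth. Neither version dependably matches short-TE PRESS rankings, although evidence is mixed and you should check locally if you ever add that outcome.

You are measuring total NAA and creatine, whose strong singlets remain well defined at 80 ms. Review the fits, compare the ratios with your usual covariates, and report the echo time.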